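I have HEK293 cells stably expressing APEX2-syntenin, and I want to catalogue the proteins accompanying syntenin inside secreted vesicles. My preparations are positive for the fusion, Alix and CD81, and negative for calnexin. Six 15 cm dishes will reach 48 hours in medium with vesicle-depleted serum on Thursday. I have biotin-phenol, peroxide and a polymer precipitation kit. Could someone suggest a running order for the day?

Get the vesicles out of the medium and into a pellet before they meet any labelling reagent. If you run the reaction in the dishes, the cells will label while the vesicles may stay blank, possibly because they are so dilute. Pelleting later won't recover a signal.

1. Spin the harvested medium for 10 minutes at 300 × g, then 20 minutes at 2,000 × g.
2. Concentrate the supernatant roughly tenfold by ultrafiltration and use your kit to bring down the vesicles.
3. Handle the unlysed pellet as you would a fragile monolayer. Give it 30 minutes in 500 µM biotin-phenol and one minute with 1 mM H2O2.
4. Stop and rinse with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, keeping these in your RIPA lysis buffer.
5. Probe about 25 µg with streptavidin-HRP beside a pellet denied peroxide.

This order has only limited blot evidence behind it, so look for a clear difference between those lanes before the pulldown. Put an unlabelled pellet over the beads too, since polymer brings down contaminants.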